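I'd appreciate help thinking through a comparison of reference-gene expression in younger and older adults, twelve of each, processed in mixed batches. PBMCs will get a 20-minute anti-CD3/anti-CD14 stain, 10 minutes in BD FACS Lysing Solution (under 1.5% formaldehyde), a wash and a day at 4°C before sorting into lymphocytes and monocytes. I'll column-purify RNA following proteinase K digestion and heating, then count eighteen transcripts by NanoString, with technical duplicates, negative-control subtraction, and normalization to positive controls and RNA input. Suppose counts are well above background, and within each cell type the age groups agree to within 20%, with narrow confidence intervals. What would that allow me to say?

The step I'd think about is the day at 4°C, since RNA could fragment or leak from lightly fixed cells. However, cold slows nucleases, and crosslinking helps retain mRNA until proteinase K and heat release it. NanoString needs only about 100 intact bases per target and no reverse transcription, so it tolerates considerable fragmentation. Both age groups also get the same wait in mixed batches, so any loss of a given transcript should largely cancel in their ratio. To conceal a real difference, the loss would have to depend on age and offset that difference almost exactly. That is implausible, and your strong counts and narrow intervals argue against severe or erratic damage.

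You could therefore say that, within sorted lymphocytes and within monocytes, these eighteen transcripts have similar abundance per unit of RNA in younger and older adults. Where the confidence intervals, calculated across donors, lie within ±20%, you can exclude average differences larger than that. Those genes are suitable references for age comparisons within each cell type prepared this way.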